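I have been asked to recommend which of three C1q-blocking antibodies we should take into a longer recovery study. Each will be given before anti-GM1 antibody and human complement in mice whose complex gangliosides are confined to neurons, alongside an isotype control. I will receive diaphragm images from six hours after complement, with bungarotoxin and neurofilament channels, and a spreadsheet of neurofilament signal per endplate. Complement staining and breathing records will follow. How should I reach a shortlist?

My shortlist depends on recognising a protected terminal, and the spreadsheet may not let me do that. In this model, injured neurofilament often breaks apart yet stays stained over the endplate. Signal software can miss protection completely, so I could discard our best antibody. The pieces probably hold enough signal to pass as intact, though a true loss obscured by staining variation, thresholds or small groups remains possible. Scoring shape detects the protection either way.

I will therefore work from the images, with treatment codes hidden and my criteria written first. Distinct, continuous branches count as normal. Fragmented or absent staining counts as abnormal, regardless of brightness. I will pick endplates from bungarotoxin alone, aiming for a workable 100 or more per mouse.

For each mouse I need 100 × normal terminals ÷ terminals scored. Those values are my replicates for comparing each candidate with the control, once I have confirmed similar anti-GM1 exposure.

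I will shortlist on the percentage of normal terminals, with complement deposition and breathing as supporting evidence.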